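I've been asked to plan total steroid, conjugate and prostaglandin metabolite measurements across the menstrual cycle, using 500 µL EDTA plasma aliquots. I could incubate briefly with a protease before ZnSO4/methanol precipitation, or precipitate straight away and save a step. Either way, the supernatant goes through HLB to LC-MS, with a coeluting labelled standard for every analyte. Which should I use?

Ion suppression is the obvious concern, but the coeluting standards should largely correct for that. I'm less comfortable about discarding part of a sample whose whole content I want. If what goes is linked to what I'm measuring, the remainder is skewed. Geneticists who delete incompletely read DNA sites lose the variable ones preferentially, and underestimate diversity.

My deleted portion is the protein pellet, and bound hormones are the likely casualties. I could lose the already faint early-cycle peaks, while ratios to standards make everything else look healthy.

So I'll digest, which improves recovery, probably by freeing those hormones. That means proteinase K at 0.4 mg/mL with 5 mM CaCl2, shaken for 15 minutes at 37 °C. I won't add phosphoric acid, since it can push recovery down. After precipitating and spinning, I'll add 450 µL of water to 750 µL of supernatant and load HLB at about 25% methanol.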